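Why might a stronger treatment yield less of what you want?

A small antibody is chemically reduced to expose one sulfur atom for attachment to a lipid particle. Harsh reduction probably exposes two internal ones as well, so coupling is plentiful but singly anchored protein becomes scarcer.

Peptide-coated tooth enamel can regrow aligned crystals in artificial saliva. In a concentrated mineral solution meant to save time, it collects disordered deposits instead, probably through spontaneous precipitation that ignores the coating's guidance.

Both treatments divert material into an unwanted product.

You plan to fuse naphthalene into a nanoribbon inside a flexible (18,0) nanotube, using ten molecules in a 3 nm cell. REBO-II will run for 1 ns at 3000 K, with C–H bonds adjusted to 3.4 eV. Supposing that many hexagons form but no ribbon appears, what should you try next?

This plan also applies one strong treatment, lowering the bond energy from 4.53 eV, with nothing milder for comparison.

| Case | Drive | Goal | Overshoot |
|---|---|---|---|
| Antibody | Reduction | One anchor | Several anchors |
| Enamel | Supersaturation | Aligned crystals | Disordered mineral |
| Simulation | C–H weakening | Flat ribbon | Cages or inner tubes |

The last cell comes from knowing that ribbons need hydrogen-capped edges. Weakening the bonds further would strip those edges even more.

Retreat, but only to the narrow 3.7–4.0 eV window, because full-strength bonds prevent fusion. Starting from the original parameters, increase the attractive C–H exponent β from 1.4344 to 1.54 Å⁻¹ (3.8 eV), and explore 1.50–1.57 in 0.01 steps. Seek abundant hexagons, a mean distance from the best-fit plane near 0.7 Å, and 0.26–0.31 bound hydrogens per guest carbon. Lower β for bare, curled carbon, and raise it for hydrogen-rich fragments.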